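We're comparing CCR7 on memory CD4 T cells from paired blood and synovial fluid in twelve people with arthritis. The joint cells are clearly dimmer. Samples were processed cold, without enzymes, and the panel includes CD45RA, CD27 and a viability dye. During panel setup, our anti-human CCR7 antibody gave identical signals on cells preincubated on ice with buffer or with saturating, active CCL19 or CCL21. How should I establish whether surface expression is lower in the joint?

The usual first move is a paired comparison of directly stained samples, and that is the right one for your data.

Inflamed material does raise a question about occupancy. With some antibodies, notably the mouse CCR7 clone 4B12, bound CCL19 can conceal receptor that remains on the membrane. Expression should then be compared only after staining aliquots with and without a quick acid wash to remove ligand. Experience with this effect is inconsistent, and anyone adopting a clone should check it by cold ligand loading. Your panel setup already did that, and neither ligand changed the signal. You can leave out the acid.

1. Verify that each person's two samples had comparable processing delays and the same staining conditions used during setup.
2. Check compensation, and use your calibration records to confirm that the cytometer was stable across collection days.
3. Select live, single, CD45RA-negative CD4 T cells, then divide them by CD27. Give this step the most care, because joints are enriched for differentiated memory cells and composition alone can shift the overall median.
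4. Within each subset, take the CCR7 median and subtract the fluorescence-minus-one median from the same specimen type. Record the CCR7-positive percentage as well.
5. Plot the joint-minus-blood difference for each person. Use a paired test, such as the Wilcoxon signed-rank test, and give the effect size with a confidence interval.
6. Where the reduction persists, describe it as lower surface CCR7 on synovial cells.

That conclusion leaves the mechanism open. Internalization, reduced synthesis and selective recruitment of CCR7-low cells could all contribute, and permeabilized staining and mRNA would help explore the first two. Repeat the loading check if you ever switch clones.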